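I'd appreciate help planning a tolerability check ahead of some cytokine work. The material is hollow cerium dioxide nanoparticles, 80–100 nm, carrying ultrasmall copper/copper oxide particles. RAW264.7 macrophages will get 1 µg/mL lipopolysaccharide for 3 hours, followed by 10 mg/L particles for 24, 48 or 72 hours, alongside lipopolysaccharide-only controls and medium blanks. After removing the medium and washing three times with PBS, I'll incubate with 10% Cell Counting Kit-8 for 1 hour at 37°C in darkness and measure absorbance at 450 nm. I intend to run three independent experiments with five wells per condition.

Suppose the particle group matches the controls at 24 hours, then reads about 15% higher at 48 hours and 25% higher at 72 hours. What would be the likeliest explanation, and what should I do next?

Let's first ask whether the particles could supply the signal. Assuming 100 µL per well, we add only 1 µg. Even if all of it survived the washes, we'd expect roughly a few hundredths of an absorbance unit at 450 nm. Against a typical reading near 1, we need 0.15 to 0.25. Direct reagent chemistry also looks unlikely, because little material remains and ceria and copper oxide are poor sources of the reducing power needed to make formazan. Much of the settling and uptake should happen by 24 hours, when we see no difference. Reading the washed plate before adding reagent, and including particle-plus-reagent wells, would confirm this cheaply.

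Now let's look at the denominator. Unstimulated RAW264.7 cells double roughly every 15 hours, so 10,000 cells could fill a well in two to three days. Lipopolysaccharide slows growth and causes nitric oxide and oxidant stress, while the medium becomes depleted and acidic. Our controls may therefore be stalling or dying late on. A 25% advantage needs only a third of a doubling, or survival of 75% against 60%, which redox-active ceria and copper could plausibly provide. Reagent saturation would tend to shrink that gap. However, the assay measures reducing activity per well, so 25% more activity per cell would look identical.

The likeliest explanation is a real, modest increase in viable, metabolically active cells, probably because the particles ease lipopolysaccharide-induced stress. We can treat 10 mg/L as tolerated by this measure through 72 hours, without yet claiming proliferation or protection. Next, we add untreated and particle-only cells, and run nuclear counts with a live/dead stain at a density that stays subconfluent. Then we proceed to the cytokines, preferably at 24 hours when the groups match, normalising later samples to viable cell number and checking cytokine spike recovery with particles present.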